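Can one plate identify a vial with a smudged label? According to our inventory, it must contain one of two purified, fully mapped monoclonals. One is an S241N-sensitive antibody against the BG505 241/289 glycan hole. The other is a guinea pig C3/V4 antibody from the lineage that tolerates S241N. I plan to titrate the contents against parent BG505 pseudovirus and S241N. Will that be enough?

Yes. An unknown antibody would need broader mapping, because P291S stops some C3/V4 antibodies as well as hole antibodies, and S241N also blocks some fusion-peptide antibodies. You have just two candidates, already mapped, and they differ on exactly the mutant you chose.

Run duplicate dilution series against both viruses, with VRC01 to check the stocks, and confirm that the vial neutralizes the parent. If activity falls sharply against S241N, label it as the hole antibody. If the curves roughly coincide, label it as the C3/V4 antibody.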